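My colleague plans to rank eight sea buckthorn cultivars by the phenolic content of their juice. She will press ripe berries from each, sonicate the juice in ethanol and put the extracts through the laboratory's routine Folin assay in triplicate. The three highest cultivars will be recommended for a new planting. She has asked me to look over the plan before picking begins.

I would change one thing in the routine, which is that it clears the extracts before any reagent is added. For sea buckthorn juice, this puts Folin values some 20 to 35 percent below those obtained by filtering at the end. Whether she uses nylon or a fast centrifuge makes little difference. The drop is uneven across samples, so close cultivars could swap places, and tight triplicates would give no warning.

She should pass each juice through 400 mesh cloth, sonicate 1 mL in 4 mL of absolute ethanol for 30 min and react the extract while it is still turbid. After full colour development, she should filter through 0.22 μm Nylon 66 and take the absorbance at 760 nm. Standards and reagent blanks need filtering too, and each cultivar needs its own blank without colour reagent.

The outcome should be called a ranking by Folin response, since the accuracy of these higher readings has yet to be established. I recommend going ahead, with filtration moved to just before the reading.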